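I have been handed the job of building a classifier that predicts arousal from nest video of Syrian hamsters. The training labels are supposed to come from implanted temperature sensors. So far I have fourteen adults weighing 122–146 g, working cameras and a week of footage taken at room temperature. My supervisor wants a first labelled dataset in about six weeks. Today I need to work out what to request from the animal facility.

A hasty request for a winter room and full hoppers would get me six weeks of awake hamsters. Well-fed animals take roughly three months to hibernate, so I need food shortage as the trigger.

I will request single housing at 5 °C with eight hours of light on days 0–20. I must not trim that, since poorly acclimated animals may enter torpor without continuing to cycle. My heaviest animals also worry me, as those above 140 g often hibernate badly. About 8–10 g of food daily, adjusted individually, should help bring them toward 115–135 g beforehand.

Then we clear the hoards, leave the nests and water, and feed 10 g on day 21, 5 g on day 22 and 3 g daily thereafter. Onset should come around day 31, giving me only a few cycles each. That estimate comes from one laboratory, so I will check it against our traces.

Animals can die if they fail to rewarm. Before starting, I need explicit approval, limits on weight loss and bout length, and daily breathing checks.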